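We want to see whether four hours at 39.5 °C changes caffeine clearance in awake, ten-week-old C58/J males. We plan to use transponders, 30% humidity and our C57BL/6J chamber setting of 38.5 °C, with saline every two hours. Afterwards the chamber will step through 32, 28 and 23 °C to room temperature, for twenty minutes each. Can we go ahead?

Best answer: Most people would ask about rebound hypothermia, but your gradual cooling addresses that. I would look at the calibration that you are moving between classes of subject. It contains the first class's response, and assigns that response to the second. CT software does this when it applies iodine's body-size correction to calcium, which needs less, and returns the wrong concentration.

Your setting contains the fact that C57BL/6J settle one degree above the air. C58/J settle higher, so you would endanger them and label the clearance with too low a temperature.

Change the setting before you run. C58/J exceed 40 °C at 38.5 °C and hold 39.5 °C at about 33.5 °C. Their cooler resting temperature is no protection, and hyperactivity is only an untested explanation. Try two or three at 33.5 °C, reading every five minutes until stable and at least every twenty thereafter. Go up 0.5–1 °C only if they level out below target, and down as any nears 40 °C. Remove and cool any that is distressed or hits 40.5 °C.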